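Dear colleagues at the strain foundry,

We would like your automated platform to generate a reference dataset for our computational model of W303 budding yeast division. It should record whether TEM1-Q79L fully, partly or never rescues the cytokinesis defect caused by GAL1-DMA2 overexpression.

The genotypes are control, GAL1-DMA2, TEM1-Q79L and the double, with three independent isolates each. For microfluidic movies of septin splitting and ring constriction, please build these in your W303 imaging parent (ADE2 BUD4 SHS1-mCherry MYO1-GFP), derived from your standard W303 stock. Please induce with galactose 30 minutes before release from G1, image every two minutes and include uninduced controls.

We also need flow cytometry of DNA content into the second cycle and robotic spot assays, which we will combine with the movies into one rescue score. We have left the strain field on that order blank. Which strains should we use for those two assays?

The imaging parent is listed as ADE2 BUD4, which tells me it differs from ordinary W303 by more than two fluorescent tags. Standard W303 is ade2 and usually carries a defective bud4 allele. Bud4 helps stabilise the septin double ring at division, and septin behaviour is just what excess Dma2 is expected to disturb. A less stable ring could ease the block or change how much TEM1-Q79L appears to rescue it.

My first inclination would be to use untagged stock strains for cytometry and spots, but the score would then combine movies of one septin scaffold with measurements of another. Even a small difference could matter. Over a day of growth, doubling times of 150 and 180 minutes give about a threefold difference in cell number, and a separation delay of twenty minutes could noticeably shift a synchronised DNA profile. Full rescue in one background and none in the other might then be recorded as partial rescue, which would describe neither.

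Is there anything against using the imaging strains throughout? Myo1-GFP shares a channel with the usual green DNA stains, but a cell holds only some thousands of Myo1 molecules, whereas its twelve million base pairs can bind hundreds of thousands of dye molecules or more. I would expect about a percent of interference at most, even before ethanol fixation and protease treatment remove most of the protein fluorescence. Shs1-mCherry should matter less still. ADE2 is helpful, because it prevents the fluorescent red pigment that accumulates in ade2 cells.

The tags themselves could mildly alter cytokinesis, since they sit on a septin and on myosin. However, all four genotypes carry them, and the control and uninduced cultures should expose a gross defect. But would those strains alone answer your question? Your model is of W303, and every imaging strain has a repaired septin regulator that ordinary W303 lacks. If sturdier septins make rescue harder, we could record partial rescue for a suppressor that works fully in the standard stock. Holding BUD4 constant would hide that dependence, so we need to vary it.

Please enter twenty-four strains for both cytometry and spots. Twelve are the imaging isolates, and twelve are the same four genotypes, with three isolates each, carrying the native bud4 allele. Keep ADE2 and both tags in the second set, so that any difference can be assigned to BUD4.

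Judge rescue against GAL1-DMA2 alone within each background, and combine the movies only with assays on the repaired strains. Keep the separate readouts beside the score, because a ring can constrict and a colony can eventually grow without cells dividing on time. If the backgrounds disagree, your model should receive a result for each allele.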